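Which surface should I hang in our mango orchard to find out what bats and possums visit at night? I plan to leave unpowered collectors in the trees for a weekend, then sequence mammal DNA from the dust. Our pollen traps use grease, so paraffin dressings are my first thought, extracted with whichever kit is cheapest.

Use dry sterile cotton gauze, and extract each piece whole with DNeasy Blood & Tissue, without bead beating. Grease holds dust, but you need DNA that extracts and amplifies cleanly, and paraffin gauze may give only about half the taxa. Don't choose the kit on price, because switching it can erase cotton's advantage. Avoid adhesive plate seals too, as they give stubborn off-target PCR bands. The evidence is narrow and doesn't separate material from size or mounting, so try equal-sized collectors together in your orchard first.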